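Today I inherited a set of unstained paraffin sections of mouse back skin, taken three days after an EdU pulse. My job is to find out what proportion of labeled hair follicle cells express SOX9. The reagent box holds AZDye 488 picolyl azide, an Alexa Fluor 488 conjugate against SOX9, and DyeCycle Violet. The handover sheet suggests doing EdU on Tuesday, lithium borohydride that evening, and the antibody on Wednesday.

I should image SOX9 first and save the click for last. Borohydride will clear the antibody's fluorescence, but even a second dose would leave clicked EdU glowing. Following the sheet would make labeled nuclei look SOX9-positive regardless of their identity.

So Tuesday is for SOX9 and DNA imaging, followed by 15 minutes in 1 mg/mL lithium borohydride. I'll reimage at matched exposure and compute (after − background) / (before − background), also making sure that nothing shows at my EdU settings.

Wednesday is for the click, which tolerates that pretreatment. It takes 30 minutes in PBS with 0.2 µM picolyl azide, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. I'll match nuclei using the lasting violet stain and count the labeled ones that had SOX9. An adjacent slide without the antibody will show how often they pass my cutoff falsely. Any marker added afterward gets another color.

I have no firm number for how much EdU signal survives bleaching, but treating and reimaging one finished slide would tell me.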